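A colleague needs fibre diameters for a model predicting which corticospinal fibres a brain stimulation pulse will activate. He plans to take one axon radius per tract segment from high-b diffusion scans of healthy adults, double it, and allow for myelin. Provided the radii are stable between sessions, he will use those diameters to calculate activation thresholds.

Those thresholds could inherit hidden model error. This tract's spherical-mean radius is typically about a tenth larger than its spherical-variance radius, however stable each looks. Switching to variance guarantees nothing, because simulated astrocytes and oligodendrocytes increase both, even though somas cancel.

He should calculate both from harmonic norms of orders zero and two, averaged in crossing-free segments, and compare them pairwise. Next he should verify recovery of synthetic cylinders and try parallel diffusivities of 2.0–2.6 µm²/ms. If disagreement remains, he should run the stimulation model twice, describing both inputs as effective MR radii whose difference is unexplained.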